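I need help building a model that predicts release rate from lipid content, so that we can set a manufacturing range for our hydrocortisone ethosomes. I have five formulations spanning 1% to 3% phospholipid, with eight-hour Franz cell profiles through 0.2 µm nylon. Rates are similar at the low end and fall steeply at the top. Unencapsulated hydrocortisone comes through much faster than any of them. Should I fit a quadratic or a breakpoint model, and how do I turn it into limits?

Your limits will depend on that steep fall, so first establish whether it survives a change of membrane. Vesicles may associate with a filter more as lipid rises, producing just such a curve. Fast passage of free drug cannot rule this out, and the wide gap between solution and ethosomes could itself come from the nylon.

1. Repeat all five formulations on nylon and at least one other 0.2 µm material, such as PTFE, with about six cells per combination. The 3% formulation is indispensable. Include hydrocortisone dissolved at equal strength in the ethosomes' solvent.

2. Presoak the membranes in receptor medium. Confirm that PTFE wets, particularly if your medium is mostly water.

3. Collect samples over eight hours. Convert them with Q = (CV + vS)/A, using the latest concentration C, receptor volume V, withdrawn volume v, summed earlier concentrations S and diffusion area A. Regress the linear region on the square root of time. Record the slope as the rate and the square of the horizontal intercept as the lag.

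4. Cut each spent membrane into pieces, sonicate in ethanol for 15 minutes and assay. Express retained drug as a percentage of dose.

5. Plot each donor's between-membrane rate ratio, with its confidence interval, against lipid content. This is the deciding plot. A flat ratio means that the membranes agree on the curve's shape. A drift beyond scatter, or a changed order, means that at least one is contributing to it.

6. Discard a material that combines lower rates with longer lags and more retained drug. Keep one with little retention and brief lags for all five formulations. Assay the receptor for lipid too, since vesicle passage or disruption could exaggerate rates. Evidence across drugs is thin, so neither PTFE nor any fixed threshold is a safe default.

Then fit the simplest adequate curve to rates from the accepted membrane, and set the lipid range where its prediction interval stays within your release specification. You may no longer need a breakpoint. Any claim about skin delivery will require separate permeation measurements.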